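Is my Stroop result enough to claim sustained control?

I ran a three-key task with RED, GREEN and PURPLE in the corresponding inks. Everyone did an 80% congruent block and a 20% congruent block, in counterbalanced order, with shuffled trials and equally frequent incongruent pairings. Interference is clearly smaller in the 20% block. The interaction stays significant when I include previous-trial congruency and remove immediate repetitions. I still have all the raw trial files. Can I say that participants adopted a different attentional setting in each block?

Not yet, because your corrections look back only one trial. Seeing PURPLE can bring back whichever response was made to PURPLE last time, perhaps five trials ago. If that key is correct again, the response is quicker.

Your design distributes this advantage unevenly. Given k colours and congruent proportion p, it occurs with probability p on congruent trials and (1 − p)/(k − 1) on incongruent trials. That is 0.8 versus 0.1 in one block, and 0.2 versus 0.4 in the other. The gaps differ by 0.9, so a matching benefit of, say, 30 ms would create a 27 ms interaction unaided.

Here is how to find out:

1. Return to the unfiltered files. Within each person and block, link every trial to the last one showing the same word, regardless of ink or distance.
2. Set `match` to +0.5 when the earlier response equals the currently required one, and −0.5 otherwise. This is the crucial variable.
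3. Give ±0.5 congruency codes to the current trial (`cong`), preceding trial (`prev_cong`) and linked trial (`last_cong`).
4. Discard each word's first showing per block, and cases where any of those three trials was an error.
5. See whether the interaction depends on block position. If so, analyse first blocks separately.
6. Fit a multilevel response time model with `cong * block_type`. Keeping the same rows, add `cong * prev_cong`, `match` and `cong * last_cong` in three separate models. Compare the congruency-by-block estimates and confidence intervals.
7. Include both `match` and `cong * last_cong`, the term for retrieved control states, then remove each and compare fit. Either may absorb the effect, and separation is imperfect because two congruent showings of a word always share a response.

The evidence is thin and labs have had mixed results, so verify that adding `match` lowers your interaction by roughly 0.9 times your estimated matching benefit.

If nothing is left, the latest episode is a sufficient explanation, though control might still appear with unbiased diagnostic items. If something remains, your design cannot tell control from accumulated contingency learning.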